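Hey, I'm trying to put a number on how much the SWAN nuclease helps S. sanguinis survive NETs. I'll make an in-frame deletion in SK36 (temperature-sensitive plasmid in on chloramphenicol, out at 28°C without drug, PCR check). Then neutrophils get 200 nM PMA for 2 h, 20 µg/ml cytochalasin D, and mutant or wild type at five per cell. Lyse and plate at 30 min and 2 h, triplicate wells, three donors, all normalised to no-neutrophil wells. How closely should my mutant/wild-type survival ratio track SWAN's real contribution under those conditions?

If this experiment gave a wrong ratio despite clean controls, one suspect would be a second mutation acquired during strain construction, which the deletion PCR cannot see. Roughly a few hundred generations, a 2.4 Mb genome and ordinary mutation rates give perhaps a tenth to a few tenths of a mutation per clone. To matter, that change must also hit one of the few genes appreciably affecting NET survival, making the overall risk roughly a percent or less. Nothing in construction selects for neutrophil sensitivity, general growth differences are largely removed by the no-neutrophil wells, and an in-frame deletion minimises polarity. A revertant or complemented strain would provide confirmation, but a distorted result is unlikely.

Another suspect is killing unrelated to NETs. Cytochalasin D suppresses phagocytosis, while residual oxidants or released granule proteins should affect both strains similarly and largely cancel in the ratio.

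Finally, bacteria held together by DNA could plate as single colonies, exaggerating the mutant's loss. This would need substantial clumps to survive lysis and dilution. Thorough dispersal should keep it secondary, and a brief DNase treatment at harvest is an easy safeguard.

The normalised ratio should therefore track SWAN's real contribution closely, within donor and plating scatter, roughly a few tens of percent, with no large systematic bias expected. A ratio of 0.5, for example, would mean that SWAN approximately doubles survival at that time point under these conditions.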